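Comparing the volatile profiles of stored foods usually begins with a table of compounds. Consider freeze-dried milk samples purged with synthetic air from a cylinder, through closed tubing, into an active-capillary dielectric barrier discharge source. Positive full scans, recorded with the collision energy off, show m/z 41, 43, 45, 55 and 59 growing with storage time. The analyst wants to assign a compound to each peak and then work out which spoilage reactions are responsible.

Reading each peak as a protonated molecule would turn 45 into acetaldehyde and 59 into acetone, yet both may be pieces of larger ketones. With only a few ppm of water, the main proton donor can be m/z 29, probably N₂H⁺. Protonation releases PA(M) − PA(N₂), where PA is proton affinity. For small ketones this is (810 to 840) − 494, or roughly 320–350 kJ/mol, against 120–150 from H₃O⁺. Almost no MH⁺ survives, and the full scan resembles its collision-induced dissociation (CID) spectrum. Searching for NO⁺ adducts will not recover the missing masses reliably.

Before naming compounds, scan a blank from m/z 10. Peaks at 29, 30 and 32 indicate dry chemistry. Then humidify about three quarters of the flow with pure water, equilibrate for at least eight minutes, and build the table from MH⁺ ions and their hydrates. Fragment each MH⁺ in argon, starting near 20 V, to see which dry peaks it explains. This mechanism is inferred from a few ketones and acids, so check other classes with standards.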